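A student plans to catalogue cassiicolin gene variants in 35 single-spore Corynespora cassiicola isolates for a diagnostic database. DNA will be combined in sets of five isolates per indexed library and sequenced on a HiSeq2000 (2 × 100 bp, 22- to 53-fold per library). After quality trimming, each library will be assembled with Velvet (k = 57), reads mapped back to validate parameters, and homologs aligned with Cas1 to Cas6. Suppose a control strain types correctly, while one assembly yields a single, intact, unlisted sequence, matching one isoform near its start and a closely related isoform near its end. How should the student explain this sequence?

Each library contains five isolates under one index, so a contig need not represent any single isolate. If two of them carry closely related cassiicolin isoforms, their identical stretches share nodes in Velvet's graph, and their differences form bubbles that the assembler can collapse. At roughly 4- to 11-fold coverage per isolate, chance can favour one isoform near the start and the other near the end. The resulting mosaic can retain an intact reading frame and be the only sequence reported.

A correctly typed control strain does not test the separation of mixed alleles, and good overall read mapping is expected because both halves are real. The student should look for mixed bases at the distinguishing sites and for read pairs spanning the apparent switch, then amplify and Sanger sequence the gene from each of the five isolates separately.

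The sequence is most likely an assembly chimera of two known isoforms. It should stay out of the database unless an individual isolate proves to carry it.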